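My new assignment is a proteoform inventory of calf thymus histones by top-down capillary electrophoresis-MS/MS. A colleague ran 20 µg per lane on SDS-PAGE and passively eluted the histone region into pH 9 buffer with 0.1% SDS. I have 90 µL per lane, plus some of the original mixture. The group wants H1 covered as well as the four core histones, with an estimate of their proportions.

I should clear the SDS by precipitating with about 25% trichloroacetic acid (TCA), because that keeps H1 in the inventory. Adding acetone straight to this eluate could favor H4, leave H1 unseen, and split signals into a misleading +98 Da series. The likely culprit is acetone condensing in base and then reacting with protein. A brief, ice-cold incubation would not assure me of avoiding it.

For 90 µL, I need 30 µL of 100% (w/v) TCA, added dropwise. The tubes will sit on ice for 30 minutes before a 10-minute spin at 10,000 × g and 4 °C. Once the pellet is acidic, two quick 500 µL washes with cold acetone should be tolerable. I will air-dry it, take it up in water, and vacuum-dry it so that no acetone remains when I add 50 mM ammonium acetate, pH 9.

This choice rests on narrow evidence, so I will compare my spectra with the original mixture's. A gel of input, eluate and final sample will give me each family's recovery. I need those corrections before reporting proportions, since TCA recovers H1 better than H4.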